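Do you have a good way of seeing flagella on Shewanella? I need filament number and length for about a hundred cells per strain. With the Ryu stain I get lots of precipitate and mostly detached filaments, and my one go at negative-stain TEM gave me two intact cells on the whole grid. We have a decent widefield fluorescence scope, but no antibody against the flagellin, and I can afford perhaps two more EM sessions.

I'd label live cells with an amine-reactive dye, such as Alexa Fluor 488 or 555 NHS ester, and use your widefield scope. It needs no antibody or genetics. Detached filaments in both methods suggest shearing, so gentle handling matters most.

Take 1 ml of motile, mid-log culture and wash twice in PBS, spinning at about 1,500 g for five minutes and resuspending by slow rocking. Avoid Tris and leftover medium, which consume the dye. Resuspend in 100 µl, add bicarbonate to about pH 8.3 and fresh dye to roughly 0.2 mg/ml, and leave for 30 to 60 minutes in the dark. Wash two or three times, using cut tips throughout, and check that they still swim.

Image on 1% agarose pads at 100×. The bodies will be much brighter, so take a short and a long exposure. Trace filaments in Fiji, scoring bald cells too, and include a nonflagellate control if you have one.

If filaments are too faint, introduce a surface-exposed cysteine into the flagellin and label with a maleimide dye. This is well established in Shewanella, but takes a few weeks and a motility check.

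Save the EM for confirmation. Fix unspun culture in 1% glutaraldehyde, let it settle on freshly glow-discharged carbon grids for five to ten minutes, rinse on water drops, and stain briefly with 1% uranyl acetate.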